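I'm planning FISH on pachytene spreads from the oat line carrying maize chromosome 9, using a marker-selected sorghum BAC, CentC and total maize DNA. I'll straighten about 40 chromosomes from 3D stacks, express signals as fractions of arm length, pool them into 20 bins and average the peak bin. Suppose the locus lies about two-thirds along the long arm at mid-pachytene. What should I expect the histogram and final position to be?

I'd expect one clear peak in or beside the 0.65–0.70 bin, giving a final position near 0.67 of the long arm, or about 9L.67. Most true signals should fall within a bin or two of that, with any background scattered thinly elsewhere.

CentC fixes your starting point and total maize DNA outlines the arm against the oat chromosomes, so the fraction is well defined. I do wonder about pooling arms of different lengths, since they shorten during pachytene. But uniform shortening cancels in the ratio, so only a difference in contraction on the two sides of the locus matters. Suppose the proximal segment shortened 10% while the distal one didn't change at all. The position would move from 0.67 to 0.60/0.93, or about 0.64, which is half a bin. Across cells at broadly the same stage, that would just widen the peak slightly.

So pool the 40 chromosomes as planned and average the peak bin. I'd treat the result as good to roughly a few hundredths of the arm.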